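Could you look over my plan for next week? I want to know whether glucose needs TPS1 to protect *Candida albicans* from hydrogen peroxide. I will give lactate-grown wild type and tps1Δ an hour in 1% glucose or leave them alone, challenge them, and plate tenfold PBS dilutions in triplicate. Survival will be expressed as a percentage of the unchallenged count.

First compare colony counts after 20 minutes in PBS and in fresh medium, for both strains in every treatment. Judge the mutant's shortfall against the wild type's, since cells can divide in medium. Lactate-grown tps1Δ loses viability in PBS, and your percentages cancel that only if challenged and unchallenged cells lose equal fractions.

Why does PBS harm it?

The cause is unknown. Hypoosmotic shock, nutrient withdrawal and the buffer's ions are all possible, so choose by recovery. Plan on 1 M sorbitol, matched prototrophs and lower mutant doses together, and proceed once sorbitol passes the same comparison.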